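To steer duct-like pancreatic organoids back towards making digestive enzymes, researchers give dexamethasone and picropodophyllin. Duct markers fall whether the drugs are withdrawn after four days or left in. Continuous exposure, however, blunts the later rise in enzyme gene expression, for unknown reasons. Evidence that a process has begun can thus exaggerate how well it ends.

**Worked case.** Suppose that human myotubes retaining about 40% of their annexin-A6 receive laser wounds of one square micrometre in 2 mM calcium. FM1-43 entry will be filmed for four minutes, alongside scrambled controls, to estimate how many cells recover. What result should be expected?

Again an early change represents a final outcome, and failures after it go uncounted. Slowing dye entry corresponds to falling duct markers, and survival to enzyme expression. Counting only runaway traces may therefore overestimate recovery.

The trace shapes are particular to this system. Controls should plateau at around 80 seconds, whereas about half the depleted cells can give unclassifiable slow rises or high plateaus, probably reflecting uneven residual protein. Laboratories disagree, so test this locally.

Make presence at one hour the main endpoint. Because depleted myoblasts may not fuse, introduce the shRNA about eight hours into differentiation. Photograph numbered cells on gridded glass before wounding and an hour afterwards. Verify that unwounded neighbours remain, then divide missing targets by all wounded targets in each group, including those with undetermined traces.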